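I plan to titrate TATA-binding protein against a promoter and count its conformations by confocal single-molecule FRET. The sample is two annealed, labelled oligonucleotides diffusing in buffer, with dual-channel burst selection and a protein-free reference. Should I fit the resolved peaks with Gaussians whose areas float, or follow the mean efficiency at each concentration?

You will be attributing whatever changes on adding protein to its action on the promoter. That inference can fail when the target sits on a support, because a signal requiring both protein and support never shows in the reference. On DNA origami, for example, this protein brings an unexplained population at E = 0.4–0.5 that is easily mistaken for partial bending. But that needs the origami, and your two oligonucleotides make a free duplex. There is no carrier to contribute anything.

Use the Gaussians, since a mean would hide how many populations you have. Locate the unbent peak with a single Gaussian on the reference, then fit the resolved peaks at each concentration with their areas free. If there are two, plot the bent area over the sum of both against protein concentration.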